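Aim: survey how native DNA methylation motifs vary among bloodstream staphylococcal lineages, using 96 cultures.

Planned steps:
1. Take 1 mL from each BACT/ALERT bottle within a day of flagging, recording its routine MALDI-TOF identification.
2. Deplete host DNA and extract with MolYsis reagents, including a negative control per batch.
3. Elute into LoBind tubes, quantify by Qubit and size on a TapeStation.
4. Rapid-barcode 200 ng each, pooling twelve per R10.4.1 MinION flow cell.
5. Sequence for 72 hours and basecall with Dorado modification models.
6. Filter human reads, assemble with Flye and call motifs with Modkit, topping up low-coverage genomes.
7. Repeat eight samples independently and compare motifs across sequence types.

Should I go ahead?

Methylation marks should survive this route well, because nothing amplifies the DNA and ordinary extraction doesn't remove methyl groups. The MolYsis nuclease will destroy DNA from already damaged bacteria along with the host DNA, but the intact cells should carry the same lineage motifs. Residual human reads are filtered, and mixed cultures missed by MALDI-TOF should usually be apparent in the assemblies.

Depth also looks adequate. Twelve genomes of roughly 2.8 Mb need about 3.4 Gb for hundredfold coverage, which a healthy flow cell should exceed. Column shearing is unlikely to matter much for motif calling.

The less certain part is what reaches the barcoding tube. Rapid barcoding takes the eluate as it comes, and the planned checks measure only amount and length. Anything harmful left by the preparation could reach pores shared by twelve samples. With depth to spare and human reads filtered anyway, does the depletion step earn its place? That depends on how much host DNA these bottles yield and how clean the treated extracts are.

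Those points have been measured, though only in limited experiments, and can't be worked out from the plan. Flagged broth already yields mostly microbial sequence, so depletion offers well under a doubling of useful data. It can also give dilute, impure DNA that rapidly kills pores, with a low A260/230 despite a normal A260/280. Bead cleanup may not help. The cause is uncertain and experience varies between laboratories, but the possible loss far exceeds the gain.

I would replace MolYsis with direct extraction of untreated broth using an inhibitor-removal kit such as BiOstic Bacteremia. Take a few bottles through first, confirming A260/230 of at least 2.2, healthy pores and mostly staphylococcal reads, then continue with the remainder.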